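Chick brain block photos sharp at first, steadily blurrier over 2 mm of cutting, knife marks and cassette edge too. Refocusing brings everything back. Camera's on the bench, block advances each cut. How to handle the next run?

The block face is almost certainly drifting out of focus relative to the camera. Knife marks blur too and refocusing restores everything, so the tissue is fine.

On a microtome that advances the block toward a fixed knife, each fresh face should lie in the same plane, while the cassette creeps forward. A blurring face therefore suggests that the knife is what feeds, or that something is slipping, such as the lens focus, camera stand or microtome itself. If the face really does travel, the camera needs to follow it.

Before the next run, cut 2 mm from a blank block, always photographing at the same handwheel position, and measure the distance from lens to face before and after. If it changes, clamp camera and microtome to one base, or mount the camera on the knife carrier if that moves. Alternatively, use a focusing rail and move it by the measured drift every 100 to 200 µm. If the distance is unchanged, tape the focus ring and turn off autofocus and stabilization.

Around f/8 buys some depth of field, though much smaller apertures soften detail. Moving the camera is better than refocusing because it preserves magnification. Keep a scale in the plane of the face, and check sharpness at full zoom every few hundred microns.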